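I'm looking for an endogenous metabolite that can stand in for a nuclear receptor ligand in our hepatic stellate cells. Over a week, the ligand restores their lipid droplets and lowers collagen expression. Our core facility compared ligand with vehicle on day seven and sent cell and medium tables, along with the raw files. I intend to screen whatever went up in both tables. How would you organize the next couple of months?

I would begin with another profiling run, because your data cannot separate changes tied to quiescence from everything else the ligand does.

Find a compound with the same target or a similar structure, and verify that it leaves the cells activated. Make sure it actually reaches its target, as a compound that never gets there filters out nothing useful.

Use a short expression time course to choose a harvest before the droplets return, perhaps at 24 hours. Collect cells and medium together for baseline, vehicle, ligand and inactive compound, with about six replicates each. Set aside medium ingredients and changes also seen with vehicle.

Keep significant changes in both directions, and abandon the requirement to appear in both tables. An exported signal can be depleted in the cells and so diluted outside that the software never lists it. Your rule would reject it twice.

Now rank by ANOVA followed by Tukey's test. Your best candidates differ between ligand and both controls, with the inactive compound looking like vehicle. Other differences between the two compounds follow, and common responses go last. A modest specific decrease outranks an enormous shared increase.

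Ask the core to integrate all candidates in the raw medium files by mass and retention time, without any intensity floor. Move up those that rise, and retain those it cannot see.

Buy the exact top molecules, saving class representatives for the lower ranks, and run dose curves for droplets, collagen and viability. For any hit, also test its structural neighbors and breakdown products. Measure its biosynthetic enzyme and trace a label from each building block, because one label can vanish into a large unlabeled pool. Check for cell damage before calling it secreted.

This plan rests on little evidence so far. Many decreases may be ordinary consumption or slower synthesis, and those final experiments will help you tell.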